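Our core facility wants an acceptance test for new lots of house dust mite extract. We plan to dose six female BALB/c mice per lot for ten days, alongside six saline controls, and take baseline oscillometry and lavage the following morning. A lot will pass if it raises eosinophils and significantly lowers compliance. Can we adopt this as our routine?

Your rule treats silence from a narrow test as absence of an effect. When a test samples only a little of a system's range, even a large change can pass almost unregistered, and active and inactive materials get the same verdict.

Oscillometry is such a test here. Effective mite exposure lowers its compliance value by only about 3%, which takes 130–210 mice per group to detect, so you would reject most good lots. Partial pressure–volume loops, at about 6%, would scarcely help.

Base the criterion on full-range compliance from degassed lungs, which falls by about 35%, probably showing more because all lungs start empty. As a terminal step under deep anesthesia, ventilate with pure oxygen and then occlude the airway, for about five minutes each. Inflate slowly to 40 cmH₂O, deflate to −10, and fit the deflation slope at 3–7 cmH₂O. Set the pass mark from a pilot with a trusted lot, and never fail one for unchanged oscillometry.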